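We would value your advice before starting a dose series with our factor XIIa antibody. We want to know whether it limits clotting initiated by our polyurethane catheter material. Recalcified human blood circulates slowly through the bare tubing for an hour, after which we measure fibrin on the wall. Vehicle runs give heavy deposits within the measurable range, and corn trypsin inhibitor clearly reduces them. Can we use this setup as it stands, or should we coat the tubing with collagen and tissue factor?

Your bare tubing already produces plenty of fibrin that responds to FXIIa blockade. Immobilised tissue factor can help in brief arterial-shear runs over collagen, where scant fibrin leaves little to inhibit. Even that benefit varies between labs, so verify it if you adopt such an assay. You have ample signal, and a coating would hide the material you want to study.

Go ahead uncoated. Run vehicle, each antibody dose and corn trypsin inhibitor for every donor, then report vehicle minus treated fibrin alongside the baseline.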